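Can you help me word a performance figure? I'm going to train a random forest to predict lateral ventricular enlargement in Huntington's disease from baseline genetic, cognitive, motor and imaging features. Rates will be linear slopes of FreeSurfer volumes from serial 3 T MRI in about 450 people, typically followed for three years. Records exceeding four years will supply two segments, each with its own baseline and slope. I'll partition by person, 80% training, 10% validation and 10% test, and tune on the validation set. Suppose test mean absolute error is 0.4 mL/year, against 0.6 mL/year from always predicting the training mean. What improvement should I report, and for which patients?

The error falls by 0.2 mL/year from a reference of 0.6, which is a one-third reduction.

Could the two-segment records flatter that figure? They could if one person's segments fell on both sides of the split, but partitioning by person prevents this. Shorter segments give somewhat noisier slopes and some people count twice, yet both predictors are scored on the same segments with the same weighting, so the comparison is fair. Your test set contains about 45 people, so obtain the confidence interval by resampling people with their segments kept together.

The result applies to new patients resembling your cohort in disease stage, with the same baseline measures and comparable imaging. I would write: "In held-out participants with Huntington's disease from a cohort typically followed for three years with 3 T MRI, the model reduced mean absolute error in predicted lateral ventricular enlargement rate by about 33% relative to predicting the training mean (0.4 versus 0.6 mL/year)."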